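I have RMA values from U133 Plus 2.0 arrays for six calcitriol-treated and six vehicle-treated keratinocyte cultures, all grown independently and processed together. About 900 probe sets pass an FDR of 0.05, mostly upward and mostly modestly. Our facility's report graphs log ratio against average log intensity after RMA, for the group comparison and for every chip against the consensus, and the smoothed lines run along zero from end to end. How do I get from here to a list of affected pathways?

You can take your present results straight into pathway analysis. A long list of small, mostly upward changes can be misleading when RMA leaves a bias that depends on brightness, so that unchanged genes ride a curve away from zero. Your facility's graphs are where that would show, and they are level both between groups and chip by chip. Further normalization would have almost nothing to remove.

Map the probe sets to current gene identifiers. Where a gene has several, keep the one with the highest average expression, so that the choice does not depend on its p-value. Test the raised and lowered genes separately for over-representation in Reactome or Gene Ontology sets, using the genes expressed in your cultures as the background. Apply the Benjamini–Hochberg adjustment across sets, and group together terms that share most of their genes.

Keep the modest changes in, and report their sizes with confidence intervals. As a biological check, confirm that the familiar vitamin D target CYP24A1 is induced.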